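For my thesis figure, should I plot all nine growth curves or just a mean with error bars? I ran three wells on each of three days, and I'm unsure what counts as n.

Plot the mean with error bars, using n = 3, provided each day began with a fresh culture. The days are your biological replicates, while the wells are technical replicates, so counting all nine would overstate your precision.

- Subtract the blank and average each day's three wells, then plot the mean and standard deviation of those three curves, with OD on a log axis.
- Show the daily curves as faint lines behind the mean. If lag times differ much, plot just those three, because averaging distorts the shape.
- Calculate doubling times per well, average within each day, and run any statistics on the three daily values.

Your legend could read: "Mean ± SD of three independent experiments, each with three technical replicates." All nine curves can go in an appendix.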